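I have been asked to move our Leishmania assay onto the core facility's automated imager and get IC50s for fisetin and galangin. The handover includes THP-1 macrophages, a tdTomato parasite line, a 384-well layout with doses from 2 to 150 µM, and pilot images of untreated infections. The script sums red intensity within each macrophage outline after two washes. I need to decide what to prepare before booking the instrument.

These numbers arise by adding up all the light that passes the red filter from inside a cell outline, whatever emits it. Both my compounds are flavonol aglycones, which can give macrophages a red background at tens of micromolar. The script would score that as parasites and understate inhibition. Two washes and a blank may not remove it, and a camera summing intensity has the same weakness as a plate reader.

So my IC50s need to come from stained amastigotes. This is my order of work.

1. I will follow untreated infections over time to set the endpoint. I expect to use 48 hours of treatment, but the signal may fade after the second day of infection.
2. I will infect and dose chamber slides together with the plate, covering every concentration and vehicle.
3. I will fix them, stain with Giemsa, and count amastigotes in 200–500 macrophages per culture under oil.
4. My index will be percent infected times mean amastigotes per infected cell. I will fit 100 × (1 − treated index/vehicle index) against dose by nonlinear regression.
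5. I will image washed, uninfected macrophages at each dose, because empty wells cannot reveal retained compound. I will flag doses where background exceeds vehicle variation or infected cells brighten with dose.
6. For unflagged doses, I will use background-corrected intensities in 100 × (1 − treated signal/vehicle signal). Unless they bracket 50%, I will report only the percentages.
7. I will run miltefosine both ways, remembering that agreement vouches only for the reporter.
8. I will measure macrophage toxicity over the same exposure. A CC50/IC50 around 1 or lower would make me suspect host damage.

Spectral overlap is only the likely explanation, and I have no established cutoff for these optics. Subtracting dose-matched cell blanks might help, but I will believe that only if it reproduces my counts.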